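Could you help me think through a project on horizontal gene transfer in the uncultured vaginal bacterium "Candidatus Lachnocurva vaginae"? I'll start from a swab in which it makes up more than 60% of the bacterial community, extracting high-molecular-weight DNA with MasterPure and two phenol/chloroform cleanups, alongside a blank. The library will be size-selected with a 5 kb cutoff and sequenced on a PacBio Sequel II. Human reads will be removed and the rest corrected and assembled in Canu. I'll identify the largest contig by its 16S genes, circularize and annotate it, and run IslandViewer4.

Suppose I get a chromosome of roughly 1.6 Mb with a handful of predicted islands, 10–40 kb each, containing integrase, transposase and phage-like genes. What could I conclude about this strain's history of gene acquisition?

IslandViewer4 combines evidence from unusual sequence composition, mobility genes and, where suitable relatives exist, genome comparison. Composition alone can flag native regions such as ribosomal protein clusters, but stretches of 10–40 kb carrying integrases, transposases and phage-like genes are just what integrated mobile elements and their remnants look like.

Since the DNA comes from a mixed community, the main question is whether the assembler could have stitched another organism's sequence into your chromosome, where it would also look foreign. That is unlikely here. Your target is the dominant bacterium and its genome is small, so even 300 Mb of bacterial reads would give roughly 100-fold coverage. Reads longer than 5 kb span typical insertion sequences and tie island boundaries to their flanks. A falsely inserted island would need two incorrect joins against that depth of evidence, and a handful would need this to happen repeatedly. The read alignments used for polishing will show those junctions, along with any island carried by only part of the population.

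For the history itself, annotate each island's boundaries and cargo. Insertion at a tRNA gene with flanking direct repeats points to site-specific integration, capsid and terminase genes to a prophage, and relaxase and conjugation genes to a conjugative element. Disrupted mobility genes suggest decay since arrival. Identifying donors or ordering the events would take gene trees and related genomes, and older transfers or those from compositionally similar donors will often go undetected.

You could reasonably conclude that the lineage of the dominant strain in this swab has acquired DNA horizontally, probably on several occasions, through phages and other mobile elements. Five such islands would amount to roughly 50–200 kb, or 3–13% of the chromosome, representing the still recognizable part of that history.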